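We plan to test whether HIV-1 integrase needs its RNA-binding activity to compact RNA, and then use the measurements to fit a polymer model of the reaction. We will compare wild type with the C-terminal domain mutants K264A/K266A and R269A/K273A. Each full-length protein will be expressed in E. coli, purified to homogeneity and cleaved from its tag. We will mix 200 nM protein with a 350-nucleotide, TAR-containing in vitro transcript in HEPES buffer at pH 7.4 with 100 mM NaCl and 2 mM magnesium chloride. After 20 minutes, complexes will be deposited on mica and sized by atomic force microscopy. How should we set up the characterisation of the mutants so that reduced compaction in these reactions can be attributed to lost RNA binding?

We would naturally read weaker compaction as weaker binding, since both mutants lose basic residues from an RNA-binding surface, but let's consider what else could change. Purification to homogeneity and tag removal largely dispose of contaminants and tag effects. Altered catalysis or virion maturation cannot explain a reaction containing only protein and RNA, and an integration assay would be a poor folding test because these residues can also affect DNA binding.

Gross misfolding seems unlikely with surface substitutions, but purity tells us nothing about assembly. Integrase forms dimers, tetramers and aggregates, and compaction could depend on protein contacts bridging RNA segments. A mutant might therefore bind yet fail to bridge. Normal gel filtration at micromolar concentration in high salt wouldn't settle that for 200 nM protein in 100 mM NaCl.

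Nor can we assume that binding is lost on this transcript, since 350 nucleotides offer many nonspecific contacts. Mica could also select among differently charged complexes, although the shared RNA should dominate adsorption when little protein is bound.

So we should measure binding of all three proteins to the actual transcript, titrating through 200 nM at the imaging RNA concentration, in the same buffer and after the same 20 minutes. We would then compare compaction with occupancy, using RNA alone as our baseline. Our one added precaution should be mass photometry of each RNA-free protein at 200 nM under those conditions, comparing oligomer distributions and particle counts.

We can expect, with moderate confidence, weaker binding and compaction with broadly preserved assembly, which would support the attribution. If a mutant's assembly also shifts, we should treat it as having a mixed defect and not fit it by changing RNA affinity alone.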